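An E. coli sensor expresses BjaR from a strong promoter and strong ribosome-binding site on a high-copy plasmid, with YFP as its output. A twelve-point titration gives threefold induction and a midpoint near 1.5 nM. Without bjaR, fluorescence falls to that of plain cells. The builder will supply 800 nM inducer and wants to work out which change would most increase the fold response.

Let R be total activator. In a simple model, promoter occupancy is x/(1 + x), where x = R[f + ε(1 − f)]/K. Here f is the ligand-bound fraction, K the promoter dissociation constant, and ε the small relative affinity of unliganded activator.

Without inducer, x = εR/K. At saturation, x = R/K. When R greatly exceeds K, induced occupancy has already plateaued, so extra activator only adds leak. Reducing R therefore improves the ratio, whereas changing reporter translation scales both states together. Induced output can even rise, possibly through freed resources, although that explanation is untested. Less R also requires larger f, so the midpoint, EC50, increases.

Accordingly, cut BjaR translation about a hundredfold with BBa_B0033, and try a weaker design too. Titrate both beside the original and fit corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h), with baseline b, plateau a, dose c and steepness h. Setting the fractional response to 0.95 gives c = EC50 × 19^(1/h). Keep that below 800 nM, and maximize S(800 nM)/b while b remains measurable.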